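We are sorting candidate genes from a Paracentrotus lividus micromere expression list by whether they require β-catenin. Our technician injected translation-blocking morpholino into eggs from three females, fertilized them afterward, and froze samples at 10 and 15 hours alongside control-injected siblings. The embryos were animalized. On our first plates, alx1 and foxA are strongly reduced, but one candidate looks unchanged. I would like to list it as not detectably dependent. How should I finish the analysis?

A morpholino prevents new translation and leaves finished protein in place, so expression data reflect whatever was made before it arrived. This matters when zygotes are treated. In P. lividus, the first 20 minutes or so after fertilization provide enough β-catenin to bring skeletogenic transcripts near control levels, even in an embryo that later becomes animalized. An unchanged candidate would be inconclusive under those conditions.

Your technician injected first and fertilized afterward, which covers that early burst. The loss of alx1 agrees with this, since a late block would have spared it. Your proposed reading is appropriate, and you can finish in the standard way.

1. Inspect the melt curves and negative controls. Confirm that the candidate amplifies well above background, since two background signals would also look unchanged.
2. Check that your reference genes are stable between treatments.
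3. Average the technical replicates, then calculate ΔCt as target Ct minus reference Ct for each sample.
4. Within each female and time point, subtract the control ΔCt from the knockdown ΔCt. With primer efficiencies near 100%, relative expression is 2 raised to the negative of that difference.
5. Summarize across females, treating each as one biological replicate. Keep the two times separate, because the earlier addresses activation and the later addresses maintenance.
6. Plot alx1 and foxA beside the candidate so that readers can see the knockdown worked in each batch.
7. Apply the same cutoff to every gene. If you use twofold, and the candidate consistently stays between half and double the control level, list it as not detectably dependent at these stages.

Phrase the conclusion in terms of whole-embryo transcript abundance, since that is what you measured. A small reduction or a change in which cells express the gene could escape this assay. Nothing about your injection schedule calls for repeating the experiment.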